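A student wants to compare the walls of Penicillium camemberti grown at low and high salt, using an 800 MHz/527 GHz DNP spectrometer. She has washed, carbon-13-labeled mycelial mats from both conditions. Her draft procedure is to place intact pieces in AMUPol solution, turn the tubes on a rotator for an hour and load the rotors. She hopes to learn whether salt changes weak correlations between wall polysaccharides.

Question 1. Which part of her procedure most threatens the comparison, and why?

Answer. Simply mixing the pieces with radical may leave their walls unenhanced, and extra hours on the rotator would not be a remedy. The likely obstacle is the compact, partly hydrophobic wall, which keeps the radical at a distance. That is a property of the sample, so a stronger magnet does not overcome it. Since averaging time varies as 1/ε², where ε is the enhancement, losing even a tenfold gain makes an experiment a hundred times longer. Her weak correlations could disappear in both conditions.

Question 2. How should she prepare the samples?

Answer. She should make fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) and add 50 µL to about 5 mg of each moist mat. The essential step is to grind each one thoroughly in that liquid for 10–15 minutes, treating both alike. She then packs the hydrated material, about 3 mg for a 3.2 mm sapphire rotor, and cools it to about 100 K. If she fears that fresh cells will reduce the radical, careful washing and cold grinding come before shortening the treatment. Conventional spectra taken before and after will help reveal any structural damage.

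Question 3. How can she tell that each rotor is ready?

Answer. She measures ε = I(on)/I(off) from carbon cross-polarization spectra that differ only in whether the microwaves are on. Both ε and buildup time must come from the wall's anomeric peaks at 99–105 ppm. Poor wall enhancement calls for regrinding, particularly if buildup is slow or glycerol is well enhanced. No enhancement anywhere calls for checking the radical and microwaves. The rough guide of 30-fold and 3–5 seconds applies at 600 MHz and has limited support across fungi. AMUPol generally gives less at higher field, so she should schedule from her own measurements.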